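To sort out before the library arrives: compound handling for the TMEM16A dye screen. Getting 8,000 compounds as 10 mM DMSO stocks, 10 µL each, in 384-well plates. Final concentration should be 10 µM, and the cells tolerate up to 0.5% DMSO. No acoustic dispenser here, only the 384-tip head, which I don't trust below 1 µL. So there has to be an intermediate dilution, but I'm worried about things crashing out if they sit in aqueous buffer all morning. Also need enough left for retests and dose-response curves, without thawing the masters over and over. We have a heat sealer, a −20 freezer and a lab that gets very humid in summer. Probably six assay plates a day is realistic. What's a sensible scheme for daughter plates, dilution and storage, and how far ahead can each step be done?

Keep everything in DMSO until just before use, then dilute in single-use plates. At 320 compounds per plate, you have 25 plates, or five screening days.

Thaw the masters once, spin them, and mix 3 µL with 9 µL of dry DMSO to make 2.5 mM daughters. In the same session, stamp 1.5 µL into two sets of polypropylene V-bottom plates, one for screening and one spare. Heat-seal and freeze everything with desiccant, which you can do a few weeks ahead. That leaves about 9 µL per daughter for retests and 7 µL per master for dose-response curves, picked in one batch.

Each morning, bring six stamped plates to room temperature still sealed, and spin them. Within 15 minutes of each plate's use, add 73.5 µL of buffer and mix, giving 50 µM in 2% DMSO. Transfer 10 µL onto 40 µL in the cell plate for 10 µM and 0.4% DMSO. Match that DMSO in the controls, and adjust if the agonist addition dilutes things appreciably.

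Humidity is your main storage risk, because DMSO absorbs water quickly, so open one plate at a time and reseal within minutes. Rehearse with tartrazine in DMSO, aiming for a CV below 5%. For dose-response curves, dilute serially in DMSO before adding buffer, and confirm the best hits from fresh powder.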